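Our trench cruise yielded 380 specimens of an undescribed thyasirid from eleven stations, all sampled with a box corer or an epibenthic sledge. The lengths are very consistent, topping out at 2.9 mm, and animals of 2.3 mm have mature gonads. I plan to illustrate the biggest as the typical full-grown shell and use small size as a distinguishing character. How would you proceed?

Mature thyasirids can keep growing and changing shape, and corers and sledges can miss the largest at all eleven stations alike. I would therefore borrow mud-rich hauls from trawls that ploughed deep into that trench's floor. Compare any bigger thyasirids with yours by larval shell or DNA, even if they look unrelated.

If those hauls also end near 2.9 mm, your character gains support. Until then, caption the figure "largest specimen examined," give ripe size separately, and state that final size and form are unknown. Larger adults are only a possibility, suggested by few observations.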